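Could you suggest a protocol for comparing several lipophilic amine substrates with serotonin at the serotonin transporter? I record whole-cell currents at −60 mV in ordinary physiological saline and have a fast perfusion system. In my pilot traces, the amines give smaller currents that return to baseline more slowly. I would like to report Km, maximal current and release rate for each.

Collect the whole dataset at external pH 5.5, and measure decay by switching directly into saturating blocker. Your amines can cross the membrane uncharged, depress the current from inside, then diffuse out and rebind during the wash. Acidification cuts the uncharged fraction about 80-fold and largely restores amplitudes, but washout in buffer can remain deceptively slow.

Buffer the bath with 10 mM MES, leave the pipette at pH 7.2, and confirm that serotonin's Km changes only modestly. Apply each concentration for five seconds, normalize to 10 µM serotonin in that cell, and fit I = Imax·C/(Km + C).

For kinetics, go from five to ten times Km into 100 µM cocaine at pH 5.5, completing the exchange within 100 ms. Do likewise for serotonin and fit single exponentials. Your amines may now decay just as fast as serotonin, around 3 s⁻¹. That rate reflects the transporter's potassium-dependent return, so release would remain unresolved. Only persistent slowness supports slow release or a slow conformational change.

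This has not worked uniformly across labs, so run buffer and cocaine washes side by side yourself.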